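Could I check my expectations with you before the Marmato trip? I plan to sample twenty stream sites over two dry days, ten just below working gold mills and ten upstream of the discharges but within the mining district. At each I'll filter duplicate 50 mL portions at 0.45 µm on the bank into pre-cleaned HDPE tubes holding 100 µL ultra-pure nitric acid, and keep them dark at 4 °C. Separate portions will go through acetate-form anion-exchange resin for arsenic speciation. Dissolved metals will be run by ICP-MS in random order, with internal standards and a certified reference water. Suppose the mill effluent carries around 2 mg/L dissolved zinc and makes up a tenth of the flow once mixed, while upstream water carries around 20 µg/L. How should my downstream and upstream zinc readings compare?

The starting point is a mixing balance. One part effluent at 2,000 µg/L and nine parts stream water at 20 µg/L give 200 plus 18, or 218 µg/L of zinc.

Contamination deserves consideration because zinc is common in dust, gloves and plastics, and a certified water run in the laboratory cannot reveal what enters on the bank. A 50 mL portion holds about 1 µg of zinc upstream and 11 µg downstream. Pre-cleaned tubes, ultra-pure acid and careful filtration should add roughly 0.1 µg or less, equivalent to about 2 µg/L. That would move the ratio only from about 11 to 10. Reducing it to twofold would take about 9 µg in every tube, which is implausible, and a stray ore particle would usually show up as disagreement between duplicates. A filtered field blank would quantify the small contribution.

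The acid could also be used up by alkaline mill water. However, 100 µL of concentrated nitric acid supplies roughly 1.5 mmol, or 30 mmol/L in the sample, against a likely stream alkalinity of a few milliequivalents per litre. The samples should remain below pH 2 and keep their zinc in solution.

Finally, the stream itself may depart from simple mixing. Zinc can sorb to tailings and fresh iron oxides, especially above about pH 7, and sampling inside or outside an unmixed plume can shift a reading either way. These effects could scatter individual sites noticeably, but reducing the contrast to twofold would require removing over 80% of the dissolved zinc in the short distance below the mills, which is not the likeliest outcome.

At well-mixed sites, downstream readings should therefore be around 220 µg/L against about 20 µg/L upstream, roughly elevenfold higher, and somewhat less where the water is alkaline and rich in particles.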